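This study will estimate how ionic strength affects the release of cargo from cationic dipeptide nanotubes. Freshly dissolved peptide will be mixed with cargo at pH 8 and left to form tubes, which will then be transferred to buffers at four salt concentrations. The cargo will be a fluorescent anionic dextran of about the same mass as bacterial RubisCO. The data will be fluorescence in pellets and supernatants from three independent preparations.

Samples will be prepared by ordinary co-assembly. That route is a concern when the outcome depends on a susceptible enzyme staying active. In particular, bacterial RubisCO is inhibited by some cationic dipeptide conjugates before they assemble, and is better added to tubes that have already been formed and isolated. The present cargo is a labeled polysaccharide. It has no catalytic activity to lose, and the endpoint is its location, so that precaution has no purpose here.

Fluorescence will be corrected with cargo-free blanks and converted to dextran mass using standards matched to each fraction's salt and peptide content. The fraction released will be the supernatant mass divided by the sum of supernatant and pellet masses. Total recovery will be reported alongside it.

Release will be modeled against salt concentration, with preparation as a blocking factor. Repeat readings of one sample will be averaged before fitting, and differences from the lowest salt condition will be given with confidence intervals. All tubes will be grown with the dextran present, as planned.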